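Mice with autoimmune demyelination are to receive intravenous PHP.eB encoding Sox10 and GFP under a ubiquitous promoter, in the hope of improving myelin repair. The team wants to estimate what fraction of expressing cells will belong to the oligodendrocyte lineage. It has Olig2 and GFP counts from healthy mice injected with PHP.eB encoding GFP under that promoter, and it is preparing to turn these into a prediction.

The counted mice had neither inflammation nor the Sox10 vector. For each cell type, the labeled count is L = N × d × e, where N counts cells present, d is the probability of delivery, and e is the probability of detectable expression after delivery. That type's share is L divided by the sum of L across types.

Disease and cargo may change all three factors unequally across types, so fixing capsid and promoter does not fix the share. Since the shift for Sox10 is unknown, measure L directly. Dose diseased mice with Sox10-GFP as planned, and count labeled cells by type, early and at the endpoint.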